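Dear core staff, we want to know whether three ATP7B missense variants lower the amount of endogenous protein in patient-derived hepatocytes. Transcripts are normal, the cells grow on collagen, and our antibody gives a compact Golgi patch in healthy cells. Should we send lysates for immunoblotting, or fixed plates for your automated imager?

That compact patch suggests that visibility depends on location as well as quantity. When detection has a second condition, whatever fails it gets counted as absent. Fungal mating tests have this weakness: cells can fuse normally yet yield few colonies, probably because the fused cells stop growing. Your imager could likewise miss scattered ATP7B and wrongly report degradation.

Please send lysates. In fibroblasts, a normal amount of the related pump ATP7A can stain like a null when dispersed, so normal RNA without staining points first to failed Golgi localisation. For ATP7B this is only a suspicion, but a Western blot answers your question either way. Include healthy and knockout cells, and load equal total protein. A weak band would indicate real loss, whereas a normal band from a line that stains poorly would point to dispersal.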